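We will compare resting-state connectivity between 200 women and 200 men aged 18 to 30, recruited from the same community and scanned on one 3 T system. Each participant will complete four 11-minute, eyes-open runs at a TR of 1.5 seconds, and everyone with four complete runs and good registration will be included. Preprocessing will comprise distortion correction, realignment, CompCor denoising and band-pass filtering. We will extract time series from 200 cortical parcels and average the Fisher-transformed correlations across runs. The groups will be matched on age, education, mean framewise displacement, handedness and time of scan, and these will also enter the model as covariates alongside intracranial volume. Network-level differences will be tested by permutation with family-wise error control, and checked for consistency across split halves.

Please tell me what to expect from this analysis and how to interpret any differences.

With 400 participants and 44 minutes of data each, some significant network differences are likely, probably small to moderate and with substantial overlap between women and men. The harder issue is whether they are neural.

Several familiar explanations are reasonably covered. Site, age and time of day are handled by the design, and head size is modelled. For motion, however, you have equalized only an average. Could two people with that same average leave different artefacts in the data? One who lies still between sudden jerks and one whose movement waxes and wanes within the pass band plausibly would. Whether the sexes differ in this way is something your realignment output can show, while split halves would simply repeat any resulting bias.

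I would extract measures of size, spikiness, spectral balance and persistence from every displacement trace, and test them by sex. Reduce them to principal components and include these in the group model, retaining enough that the features no longer predict the residual connectivity.

Present results before and after this adjustment, without assuming which way they will move. An effect that weakens may reflect movement style. One that holds is a sex-associated BOLD difference robust to measured motion, though not necessarily neural or innate.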